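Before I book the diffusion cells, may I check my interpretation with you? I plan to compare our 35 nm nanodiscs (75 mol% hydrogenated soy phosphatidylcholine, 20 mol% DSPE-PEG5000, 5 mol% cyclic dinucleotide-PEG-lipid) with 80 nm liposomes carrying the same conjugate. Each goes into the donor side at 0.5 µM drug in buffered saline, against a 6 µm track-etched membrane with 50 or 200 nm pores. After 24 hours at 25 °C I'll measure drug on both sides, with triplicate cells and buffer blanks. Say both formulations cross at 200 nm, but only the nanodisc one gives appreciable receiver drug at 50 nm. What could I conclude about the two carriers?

Since you will measure drug, what matters is whether it is still aboard a disc when it crosses. Picture a disc entering the donor chamber. It is diluted to about 10 µM total lipid, then spends a day in saline at 25 °C, nearly 30 degrees below its main lipid's melting transition. Its core stays in the gel phase, PEG-lipid covers its rim, and it meets no serum proteins, detergent or pressure-driven flow.

Could it break into smaller pieces during that wait? Your DSPE-PEG5000 is at about 2 µM, near its critical micelle concentration, so some shedding is possible. To explain your result, though, shed material would have to carry most of the receiver drug. Long saturated anchors leave gel-phase membranes slowly, and a disc losing its rim stabiliser tends to fuse into something larger. Fragmentation is therefore an unlikely explanation.

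The drug might also leave alone, through linker cleavage or desorption of the conjugate. However, the liposomes carry the same conjugate through the same wait, so their nearly empty receiver at 50 nm argues against substantial release. Their passage at 200 nm also shows that they are not simply aggregating or sticking to the apparatus.

On reaching a 50 nm pore, the disc finds a tight fit and is slowed considerably, but it can enter. An 80 nm liposome cannot, with nothing pushing it through.

Your result would support the conclusion that the nanodiscs carry drug by diffusion through pores that exclude the liposomes, with the liposome cutoff lying between 50 and 200 nm. I would book the cells, without expecting equilibration at 50 nm within a day. Size alone is enough to explain the difference, so it would not establish an advantage from shape or flexibility, and better tumour penetration would remain a prediction to test in tissue.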